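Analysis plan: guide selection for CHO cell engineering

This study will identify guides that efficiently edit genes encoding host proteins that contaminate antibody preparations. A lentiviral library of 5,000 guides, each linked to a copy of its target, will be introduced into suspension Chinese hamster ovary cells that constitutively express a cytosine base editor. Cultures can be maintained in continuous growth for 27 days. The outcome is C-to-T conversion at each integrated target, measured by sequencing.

The primary estimate will use reads pooled across days 10, 14 and 17, provided that a time course confirms this period as stable. The final harvest will not be the default endpoint. Although conversion is irreversible, its measured frequency can decrease from approximately three weeks, with worsening replicate agreement. Overgrowth by cells with low editor activity is a plausible, unconfirmed cause, and high coverage would not prevent it. The proposed period derives from a single human cell line and must be verified in CHO cells.

**Sampling.** At least two independent infections will be established at roughly 800 cells per construct. Additional samples on days 3, 6, 21 and 27 will define the increase and any decrease. Early saturation will not be assumed.

**Filtering.** A guide must have at least 100 reads in all samples under comparison.

**Time course.** Mean conversion at protospacer positions 4–8 will be plotted by day. Correlations will be computed between replicates at each position, and between days.

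**Choice of days.** This decision takes priority and will be made before any guide is ranked. We will select consecutive harvests with near-maximal editing at which both replicates and neighboring days agree. Later harvests will be excluded from the point where editing or agreement falls, as they would depress efficiencies and add noise. Late harvests that remain stable will be retained.

**Pooling.** For every guide and position, edited reads summed over the selected days will be divided by total reads summed over the same days, within each infection. Repeated harvests will not count as independent replicates.

**Merging.** Infections will be combined after their agreement is reassessed. Mean squared differences will accompany correlations, which can conceal absolute discrepancies at strongly edited positions.

**Recombination.** Guides and targets will be sequenced together in an early sample, because mismatched pairs reduce apparent editing. Reported efficiency will equal edited reads / (total reads × correctly paired fraction).

**Validation.** Where feasible, estimates will be compared with editing about three days after transient transfection of the editor into cells carrying the library.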